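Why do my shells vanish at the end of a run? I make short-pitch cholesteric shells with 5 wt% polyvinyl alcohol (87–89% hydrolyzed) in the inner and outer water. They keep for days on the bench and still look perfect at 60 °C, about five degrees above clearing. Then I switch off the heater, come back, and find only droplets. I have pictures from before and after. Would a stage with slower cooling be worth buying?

Those droplets typically form when shells protected by partially hydrolyzed polyvinyl alcohol pop, within seconds of turning from isotropic back to cholesteric. Change the polymer before buying equipment. Use a grade that is at least 98% hydrolyzed, at 5 wt% inside and outside, and dissolve it at around 90–95 °C. You will lose most or all of the anchoring change just below clearing, so keep your old bottle for runs that stop short of that transition. The evidence covers few mixtures, so film one cooling and compare shell counts.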